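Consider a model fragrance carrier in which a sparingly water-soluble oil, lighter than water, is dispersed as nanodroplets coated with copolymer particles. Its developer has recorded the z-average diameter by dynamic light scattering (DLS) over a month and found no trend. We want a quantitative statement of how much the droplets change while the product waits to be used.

Begin with what storage does. Curvature makes oil more soluble around small droplets, so they can shrink while large ones grow. DLS records all of them together, and its z-average can remain level as the distribution spreads. We therefore need an observable that separates sizes.

Under centrifugal acceleration a, a droplet of diameter d experiences a net buoyant force πd³Δρa/6, where Δρ is its density difference from the aqueous phase. At velocity v in a liquid of viscosity η, the drag is 3πηdv. Equating these forces gives

d = √[18ηv/(Δρa)].

A droplet twice as wide thus creams four times as fast, which lets an analytical centrifuge distinguish coarse droplets from the rest. Neglecting the shell's density biases d but still permits relative comparisons.

Measure the carrier when new and every week, convert velocities to diameters, and overlay the volume-weighted cumulative curves. Quantify changes in the mean and, above all, the standard deviation against replicate scatter, noting any second population. Hidden growth is established for only a few related emulsions, and this comparison tests whether the carrier shares it.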